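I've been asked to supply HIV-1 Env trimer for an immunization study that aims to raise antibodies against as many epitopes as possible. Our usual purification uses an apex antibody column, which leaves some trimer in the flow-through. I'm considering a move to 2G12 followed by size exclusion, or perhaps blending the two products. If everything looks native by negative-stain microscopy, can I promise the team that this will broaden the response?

An affinity preparation consists of whichever molecules the column antibody caught. When it catches only part of a mixed population, any feature correlated with capture can shift, including binding at distant epitopes. If I carry on with the apex column unchecked, I could underrepresent an epitope we need and never see it in the micrographs.

Still, my answer is no. Using 2G12 or a blend is a sensible first try for coverage, but neither has an established immunization benefit, and 2G12 enriches its own epitope too.

What I can measure beforehand is binding. I'll divide a small harvest between the columns, with identical elution and size exclusion. Then I'll titrate our antibody panel and both column antibodies in a replicated tag-capture ELISA at equal loading, assuming nothing about which product will bind more. Any difference needs confirming with another harvest and surface plasmon resonance.

If the panel matches, yield and cost decide. If it differs, I'll try 2G12 with size exclusion, use it for every group being compared, and make no promise about the immune response.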